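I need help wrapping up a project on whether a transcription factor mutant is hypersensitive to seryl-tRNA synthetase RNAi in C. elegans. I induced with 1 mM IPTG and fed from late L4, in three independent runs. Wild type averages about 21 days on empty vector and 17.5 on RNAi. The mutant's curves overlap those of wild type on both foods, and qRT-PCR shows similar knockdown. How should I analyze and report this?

Analyze the experiment as it stands. Overlapping curves can mislead when RNAi against an essential gene is so severe that both genotypes die early, as can happen when wild type loses around 40% of its lifespan. Your wild type loses only about a sixth. That is a clear but modest stress with room for a sensitive mutant to do worse, so there is no reason to change your induction.

Plot Kaplan–Meier curves for all four groups, and compare the treated genotypes with a log-rank test stratified by run. For each genotype in each run, calculate 1 − (mean lifespan on RNAi / mean lifespan on empty vector). Give the difference between genotypes with a confidence interval, so that readers can see how large an effect remains possible. Include animal counts, censoring and the qRT-PCR results.

If the analysis agrees with the overlap you see, state that the mutant showed no detectable increase in sensitivity to this knockdown under your conditions.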